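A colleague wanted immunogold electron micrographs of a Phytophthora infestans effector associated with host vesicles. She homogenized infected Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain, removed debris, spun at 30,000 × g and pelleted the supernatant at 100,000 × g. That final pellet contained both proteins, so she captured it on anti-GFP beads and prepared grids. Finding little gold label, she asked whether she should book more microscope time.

She should change fractions before imaging more. Effector co-purifies mainly from the 30,000 × g pellet she passed over, probably because larger plant endosomes still carry clathrin. Finding both proteins in the faster pellet never showed that they shared vesicles.

She should repeat the preparation, resuspend both pellets without detergent and capture each separately, treating the slower one as primary. The size of its advantage is not established, so she should blot eluates from equal tissue and compare total effector and effector per unit of captured bait before making new grids.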